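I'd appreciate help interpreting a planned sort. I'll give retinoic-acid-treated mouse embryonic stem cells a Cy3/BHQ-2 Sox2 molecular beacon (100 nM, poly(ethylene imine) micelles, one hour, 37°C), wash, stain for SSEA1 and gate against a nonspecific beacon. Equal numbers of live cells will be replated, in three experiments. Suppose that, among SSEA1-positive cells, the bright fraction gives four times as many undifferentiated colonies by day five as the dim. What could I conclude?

A molecular beacon is a hairpin that holds Cy3 next to its quencher until the loop pairs with its target. Brightness above the nonspecific beacon's background therefore reports accessible Sox2 mRNA in a living cell. SSEA1 is lost fairly slowly during retinoic acid treatment, so the positive population can contain both self-renewing cells and cells already committing to differentiation.

Because the beacon binds the message, it could in principle act as an antisense agent and alter the stemness you are measuring. To create your result, though, it would have to harm the dim cells much more than the bright ones. Both fractions receive the same treatment, and the bright cells have more beacon bound, so any knockdown would tend to reduce their advantage. A single one-hour loading at 100 nM is also unlikely to suppress Sox2 for long, since the transcript is replaced within hours and the beacon is degraded and diluted as cells divide. It is not a credible source of a fourfold difference.

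If the difference holds across your three experiments, you can conclude that SSEA1-positive cells vary in their capacity to self-renew, and that the Sox2 beacon separates them in a way SSEA1 positivity alone does not. Since you plated equal numbers of live cells, the bright fraction is about fourfold enriched, relative to the dim, for cells able to form undifferentiated colonies after retinoic acid.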